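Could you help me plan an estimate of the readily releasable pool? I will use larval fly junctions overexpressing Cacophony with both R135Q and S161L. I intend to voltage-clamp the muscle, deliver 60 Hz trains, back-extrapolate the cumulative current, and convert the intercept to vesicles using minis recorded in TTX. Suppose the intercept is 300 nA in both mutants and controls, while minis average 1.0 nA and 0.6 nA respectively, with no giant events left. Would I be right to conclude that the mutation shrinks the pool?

Not yet. Your estimates of 300 and 500 vesicles differ entirely because of the divisor. With this channel, minis can remain enlarged after TTX abolishes the giant events. They may be multivesicular, although oversized vesicles or receptor-rich sites could also explain them. If single quanta are unchanged, your 40% loss of pool disappears.

I would settle the divisor before running more trains. The following is workable, though it has not been proven to give better estimates.

1. Overlay the mini histograms from both genotypes to see how the mutant distribution differs.
2. In a few preparations of each, record evoked currents in 0.14 mM calcium without TTX, at the holding potential you use for trains. If multiquantal responses persist, go down to 0.1 mM so that most stimuli fail. Check that single events stand clear of your clamp noise.
3. Plot all response amplitudes. The first peak above the failures is your estimate of quantal size, q. If it is blurred, adjust calcium separately for each genotype to about 80% failures and gather about 100 successes.
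4. Calculate ln(trials/failures) for a quantal content that does not involve minis. It assumes Poisson release and describes only that low calcium level, so do not carry it over to the trains.
5. Compare q with the control value and with the mutant mean mini. A normal single-vesicle response is plausible, but the supporting data are limited and come from one genotype.

If the mutant peak sits near 1.0 nA, keep your original conversion and look into vesicle size or receptors. If no peak resolves, report the intercepts in nanoamperes, along with failure rates, and give no vesicle count. If both peaks sit near 0.6 nA, report the mutant minis as possibly multivesicular and try pool size = intercept/q. That gives about 500 vesicles in each genotype, and you should then make no claim that the pool has shrunk.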